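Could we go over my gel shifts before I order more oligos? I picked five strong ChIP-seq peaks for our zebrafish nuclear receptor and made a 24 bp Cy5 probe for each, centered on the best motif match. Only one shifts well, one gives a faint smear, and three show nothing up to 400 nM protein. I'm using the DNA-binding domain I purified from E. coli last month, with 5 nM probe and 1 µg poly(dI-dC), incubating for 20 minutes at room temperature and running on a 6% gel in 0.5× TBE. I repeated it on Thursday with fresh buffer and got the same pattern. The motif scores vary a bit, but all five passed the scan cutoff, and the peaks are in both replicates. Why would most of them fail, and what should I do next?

My best bet is that the failing probes lack a strong site for the isolated domain. ChIP peaks can reflect tethering or partner-dependent binding, and many nuclear receptors need RXR. Hold off on oligos and try these in order:

1. Titrate poly(dI-dC) at 0, 50, 250 and 1,000 ng, since 1 µg can swamp weak binding. Run the gel at 4 °C, as the smear suggests dissociation.
2. Check each probe for both half-sites, correct spacing and at least 5 bp of flank. Redesign cramped ones at 35 bp.
3. Add RXR if appropriate, ideally using both full-length proteins. Include 1 mM DTT and 10 µM zinc, without EDTA.

Keep the good probe as your control. If the others stay negative, compete it with unlabeled 200 bp amplicons from each peak. Competition suggests a site you missed, while none suggests tethering or a missing partner.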